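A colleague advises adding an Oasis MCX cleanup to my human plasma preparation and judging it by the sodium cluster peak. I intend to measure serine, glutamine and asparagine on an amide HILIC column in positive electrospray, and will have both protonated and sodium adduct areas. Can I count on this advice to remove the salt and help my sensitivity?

Yes. With plasma on an amide column, this cleanup lowers the sodium cluster peak more than tenfold and raises most protonated signals. The gains lie mainly near the sodium and potassium bands, and some reach about two- to sixfold.

Your colleague is also right about the readout. Most amino acids that elute after sodium show increased [M+2Na−H]⁺ areas, so watching those for a fall would make successful desalting look like failure.

Crash 100 µL of plasma with 300 µL of cold acetonitrile and spin it down. Run the supernatant through 30 mg of MCX, conditioned with methanol and water, and keep the flow-through. Collect 500 µL of methanol and then 500 µL of 1:1 methanol:water through the cartridge, each containing 0.0125% ammonium hydroxide. Dry everything together and dissolve it in 100 µL of 90% acetonitrile. An extraction blank will identify the cartridge's plasticizers.

Follow salt at m/z 226.95, and tabulate absolute [M+H]⁺ and [M+2Na−H]⁺ areas separately for your three analytes. Use the cleanup for each one that gains, however much its adduct grows.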